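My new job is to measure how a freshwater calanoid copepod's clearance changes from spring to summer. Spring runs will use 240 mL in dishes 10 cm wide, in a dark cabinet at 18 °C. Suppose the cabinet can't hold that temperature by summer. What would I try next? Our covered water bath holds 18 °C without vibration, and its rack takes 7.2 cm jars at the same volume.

Pump vibration is the standard objection to a bath, but ours has none. The rack bothers me more, because it makes me reshape the swimming space halfway through a series. Animals that move differently may feed differently, and a change of equipment then looks like a change over time.

Depth relative to diameter would jump from about 0.3 to 0.8. That slows Daphnia and Moina, probably through added climbing and resting. Copepods swim and feed in other ways, so I can only suspect the same, but I'd risk inventing a summer decline.

In those cladocerans, taller water lowers clearance at equal volume without affecting oxygen or grazer-free algae, so my routine checks would give no warning. I'll replace the rack with a shelf and keep the dishes, filled to 3.1 cm. If jars prove unavoidable, I'll compare both shapes in spring on one collection of copepods, with six grazed vessels and six controls each. Should they differ, I'll use jars for the whole series.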